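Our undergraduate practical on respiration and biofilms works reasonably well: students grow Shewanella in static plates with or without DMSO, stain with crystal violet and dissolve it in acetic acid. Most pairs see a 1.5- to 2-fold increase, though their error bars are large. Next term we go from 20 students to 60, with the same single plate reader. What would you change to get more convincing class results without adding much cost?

I would standardize the inoculum and rinsing, then pool the class data. Much of the scatter probably comes from handling, and thirty pairs can show a 1.5-fold effect convincingly even when individual plates are noisy.

1. Prepare the cultures centrally. Grow three or four independent overnights, dilute each to an OD600 of about 0.05, and split it into medium with and without your usual DMSO concentration. Share these among the pairs so that the class has biological replication.

2. Give everyone the same plate map, with six to eight wells per condition and blanks for both media. Keep both treatments on each plate, fill the outer wells with water, and incubate in a humid box.

3. Demonstrate one rinsing method. Three gentle dips in a tray of water, each followed by tipping out and blotting, are usually more consistent than beginners' pipetting. Any floating pellicle should be removed the same way by everyone.

4. Fix the volumes and times. For 100 µL cultures, stain with 125 µL of 0.1% crystal violet for 15 minutes, rinse, dry, and dissolve in 150 µL of 30% acetic acid for 15 minutes. Use one batch of stain. Before adding the acid, have students photograph the wells and score the bottom and the ring at the liquid surface separately. DMSO can act mainly on the oxygen-poor bottom, so the difference may be clearer there than in the total.

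5. Save a single reader protocol at 590 nm and have a demonstrator run it. At two minutes per plate, thirty plates take an hour, so stagger the groups or have two pairs share each plate. Dried, stained plates can also wait until another day.

6. Have each pair enter its blank-corrected means in a shared sheet. Plot every pair's log2 ratio, colored by starting culture, and calculate the confidence interval across culture means. Agree on exclusions, such as cloudy blanks, beforehand.

If reader time allows, measure OD600 before rinsing, since DMSO respiration may simply support more growth. Trial the protocol with two novices before term, and keep a few stained plates for anyone whose experiment fails.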